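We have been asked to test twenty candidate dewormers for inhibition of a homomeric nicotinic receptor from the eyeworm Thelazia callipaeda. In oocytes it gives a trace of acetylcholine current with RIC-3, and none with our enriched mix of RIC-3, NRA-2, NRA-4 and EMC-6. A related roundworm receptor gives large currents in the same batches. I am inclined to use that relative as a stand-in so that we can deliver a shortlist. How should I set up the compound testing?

Hold off on the stand-in, whose drug sensitivity may differ. Your own target may work with a simpler mix. Accessory proteins can each improve expression and still suppress it collectively, so the enriched mix has not ruled out any of its ingredients.

1. Set up five groups. One gets the eyeworm receptor and RIC-3, three get that baseline plus only NRA-2, only NRA-4 or only EMC-6, and one gets your working relative. Deliver 12.5 ng of each cRNA in 50 nL. UNC-50, UNC-74, EAT-18 and MOLO-1 are low priorities.
2. Measure responses to 100 µM acetylcholine in 12 to 15 cells per group, side by side, until day three at the earliest. Success may mean only tens of nanoamperes.
3. Verify the strongest group in oocytes from another frog. NRA-2 has the most support, but the evidence is noisy and comes mostly from one receptor.
4. Build on that group one protein at a time. Reject any combination that fails to beat the best single addition, including the NRA pair. Move to pairs if all singles fail, and balance total RNA with an unrelated cRNA to check for overload.
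5. If the signal is still too small for reliable curves, put the relative's large intracellular loop into your receptor and redo the helper comparison.
6. Check any such swap by testing the reciprocal chimera against the unmodified relative, including a few of your compounds. Agonist EC50 values and Hill slopes can move about twofold, so regard close rankings from a chimera as unresolved.
7. Fix the mix and recording day, obtain an acetylcholine curve, and choose a submaximal concentration that gives stable responses. Record before, during and after each compound, with vehicle controls for rundown.
8. Calculate percent inhibition as 100 × (1 − current with compound / control current). Shortlist compounds whose inhibition clearly exceeds vehicle variation, and confirm them with concentration-inhibition curves in a fresh batch.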